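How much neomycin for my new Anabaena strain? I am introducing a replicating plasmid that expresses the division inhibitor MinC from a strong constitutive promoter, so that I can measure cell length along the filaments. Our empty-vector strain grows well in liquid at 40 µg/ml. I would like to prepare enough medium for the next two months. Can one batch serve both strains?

Leave the antibiotic out of the batch for now. Your MinC strain may be sustainable at only about a tenth of that dose. Excess MinC is harmful, and heavy selection probably enriches cells with more plasmid, which make still more of it. The empty vector cannot reveal that cost.

Start near 2.7 µg/ml, a fifteenth of your usual dose, and include low-dose selection plates. Also test 40, 20, 10, 5, 2.5 and 1.25 µg/ml, with plasmid-free Anabaena alongside.

Above all, passage everything several times, because the first flask can overstate the lasting dose around fourfold. Spin down an aliquot at each passage and look for blue or pink liquid above the pellet, which signals lysis. Keep a dose that repeatedly gives growth, colorless supernatant and plasmid retention. Should untransformed cells also survive there, rely on young cultures and frequent plasmid checks.

Then immunoblot for MinC against the vector control grown at that concentration. This guidance rests mainly on BolA in Fremyella, so your own series must set the threshold.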